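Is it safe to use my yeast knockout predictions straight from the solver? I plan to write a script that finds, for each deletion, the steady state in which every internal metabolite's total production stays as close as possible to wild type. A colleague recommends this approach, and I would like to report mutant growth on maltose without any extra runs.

Most people would first minimize summed flux changes, where rescaling a reaction alters its weight and can flip predicted lethality. Your turnover objective cancels that scaling, but it guarantees neither correct code nor correct biology.

Multiply a few competing reactions' coefficients by different factors, divide their bounds and reference fluxes accordingly, and rerun. If the optimal turnover distance changes, suspect a bug or numerical trouble. Also look for simultaneous forward and backward flux, and try other plausible wild-type references. Keep your objective, do these runs, and compare with known phenotypes before reporting.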